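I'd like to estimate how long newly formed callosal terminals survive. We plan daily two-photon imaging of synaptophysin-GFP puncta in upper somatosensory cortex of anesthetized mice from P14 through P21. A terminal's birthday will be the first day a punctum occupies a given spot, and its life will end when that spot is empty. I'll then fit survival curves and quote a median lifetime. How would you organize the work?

Each daily stack records where the label sits at one moment. In these axons most puncta stay still, but roughly one in six small ones and one in ten large ones move within five minutes, and some split or merge. A punctum that pauses at one spot on Tuesday and leaves by Wednesday would enter your curve as a short-lived newborn, and keeping only large puncta would not exclude it. The size of the daily error is unknown, so test your rule before fitting anything.

1. At P14 and P21, record 30-minute movies, taking a stack with 1 µm z-steps every 30 seconds. Track the puncta in 3D.
2. Apply your birth and death rule to just the first and last stacks, then inspect every scored event in the full movie.
3. If neighbors shift together, fix registration. If they flicker, fix detection. Then score again.
4. Identify the births and deaths that are really moves, splits or merges. If these are negligible, repeat the test over several hours.
5. If false turnover stays negligible, match across days and fit your survival curves.

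If either test fails, or you cannot record movies, replace lifetimes with net density. Count the same volume using fixed settings, starting with apparent diameters of 0.5–5 µm, and reject sessions with bone regrowth or changed mean punctum intensity. Average D = count/volume in three-day bins and calculate 100 × (D₂ − D₁)/D₁. Plot each field before pooling.

Use any movies to describe individuals. Count steps above 0.1 µm/s as movement, provided that exceeds stationary jitter, and give the fraction moving in the first five minutes for puncta below and above about 2.5 µm. Divide each mover's path length and net displacement by movie duration. Express splits and merges separately as 100 × events/(puncta × minutes). Present these as short-term punctum dynamics, next to the net change over the week.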